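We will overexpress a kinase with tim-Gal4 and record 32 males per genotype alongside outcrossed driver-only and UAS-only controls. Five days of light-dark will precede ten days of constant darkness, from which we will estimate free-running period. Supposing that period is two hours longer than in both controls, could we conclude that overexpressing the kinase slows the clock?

Reviewer's comment: Neither control makes a driven protein, and designs that omit a whole agent can mistake the cost of carrying it for its particular action. That matters with this driver, since even unrelated proteins can shift the balance of day and night activity. A claim about that balance would need direct comparison with such proteins.

To mislead you, though, the burden must move the quantity being measured. Yours is free-running period, which stays normal, as does rhythm strength, when unrelated proteins are expressed in tim-Gal4 males. The parental controls are therefore appropriate, and I would request no further genotypes. Record all three together, estimate period for each rhythmic fly, and report the differences from both controls with confidence intervals. A consistent two-hour lengthening would support your conclusion.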